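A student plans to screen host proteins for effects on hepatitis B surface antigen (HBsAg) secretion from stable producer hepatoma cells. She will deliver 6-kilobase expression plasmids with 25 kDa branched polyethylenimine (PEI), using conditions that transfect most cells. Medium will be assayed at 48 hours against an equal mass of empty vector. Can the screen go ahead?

Poor delivery could hide hits, but these conditions reach most of the culture. A subtler issue is that carrier and cargo form a new material, whose own effects can be credited to the information it carries. Branched PEI with 30-40 nucleotide DNA, for instance, roughly halves secreted HBsAg without any targeting. A plasmid control misses this, so oligonucleotide experiments need a non-targeting complex of matching length.

That effect depends on short DNA, and every cargo here is a plasmid. PEI-plasmid complexes do not themselves suppress HBsAg in this system, and the empty vector already reproduces the delivery. She should run the screen as written, expressing each result relative to the empty-vector wells.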